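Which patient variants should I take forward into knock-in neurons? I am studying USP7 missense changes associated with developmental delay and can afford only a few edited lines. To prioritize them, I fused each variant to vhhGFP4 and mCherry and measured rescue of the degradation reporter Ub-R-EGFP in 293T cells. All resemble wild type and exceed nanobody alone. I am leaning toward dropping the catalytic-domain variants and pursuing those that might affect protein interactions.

Retest the variants with R35Q in the nanobody before dropping any. With the original high-affinity tether, even inactive USP7 can preserve nearly as much reporter as wild type and outperform nanobody alone. Damaging variants can thus appear normal, just as potent inhibitors appear useless. This single interface change makes rescue depend on catalysis while still recruiting enzyme.

Run wild-type and catalytically dead R35Q fusions alongside your variants, comparing equal mCherry levels. Variant classification is an extension of the assay, so require those controls to separate clearly. Then prioritize variants that fall toward the dead control.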